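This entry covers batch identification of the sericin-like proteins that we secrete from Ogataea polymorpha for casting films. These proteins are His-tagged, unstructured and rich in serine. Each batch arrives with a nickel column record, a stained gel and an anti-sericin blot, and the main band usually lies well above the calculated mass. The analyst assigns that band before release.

O-glycans can slow a cleaved fragment until it appears larger than the intact polypeptide.

1. Probe for the tag directly, because tagless fragments can bind nickel even in guanidine, probably through native histidine clusters.
2. Obtain Edman starts for all major bands, because even the highest may be clipped.
3. Multiply the residues from each start to the construct's end by 110 Da, since this caps the polypeptide mass.
4. Label the batch "possibly truncated" until both ends are demonstrated, for example by sequencing plus a C-terminal tag blot, because either end can be lost.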